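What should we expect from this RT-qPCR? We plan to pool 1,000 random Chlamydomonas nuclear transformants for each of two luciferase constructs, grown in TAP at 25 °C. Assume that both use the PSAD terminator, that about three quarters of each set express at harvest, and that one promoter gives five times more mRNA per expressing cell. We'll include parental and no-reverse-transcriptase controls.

Position effects worry most people, but a thousand insertion events should average them well. Bulk sampling has another weakness, which is that rare contributors can be drowned in background. This probably explains why unscreened Chlamydomonas pools sometimes show flat mRNA despite real construct differences. Reports are limited and conflicting, so judge by your own run.

That explanation requires expressers to be scarce, however, and yours are the majority in both pools. Multiplying both levels by three quarters costs less than half a cycle and leaves their ratio intact.

Expect about fivefold, or a ΔΔCq near −2.3. Pool as planned, prepare DNase-treated RNA, make the ordinary check against your two controls, and report 2^(−ΔΔCq) across independent transformations.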